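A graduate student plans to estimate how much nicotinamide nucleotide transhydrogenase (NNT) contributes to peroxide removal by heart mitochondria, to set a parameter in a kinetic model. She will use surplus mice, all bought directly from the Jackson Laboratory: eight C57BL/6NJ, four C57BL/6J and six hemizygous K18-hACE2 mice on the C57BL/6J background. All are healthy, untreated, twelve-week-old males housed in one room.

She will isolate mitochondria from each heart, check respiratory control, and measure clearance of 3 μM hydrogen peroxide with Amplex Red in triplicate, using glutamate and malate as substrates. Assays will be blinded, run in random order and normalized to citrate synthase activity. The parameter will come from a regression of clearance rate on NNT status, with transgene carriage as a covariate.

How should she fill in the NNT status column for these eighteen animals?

A strain name tells us about ancestry, whereas this column is meant to record a genotype. For twelve of the mice, the step from one to the other is safe. C57BL/6J is homozygous for a deletion in Nnt that abolishes the functional protein, and C57BL/6NJ has the intact gene. Direct purchase rules out the unrecorded crosses that can muddle a local colony.

The six K18-hACE2 mice take more thought. Transgenic lines often begin on mixed backgrounds, and this one had SJL ancestry, which could have supplied an intact allele. Passage through another C57BL/6 substrain could do the same. Repeated crossing to C57BL/6J should remove that allele, since selecting for the transgene does not retain an unlinked gene. We should therefore expect these mice to be deficient, but the background label alone does not guarantee that a particular locus has become fixed.

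Would the experiment expose a wrong assignment? Matching age, sex and housing removes several competing influences, and blinding, random order and citrate synthase normalization protect the measurement. None of these identifies a genotype. Nor can she infer status from clearance, which would be circular. Glutamate and malate also support other sources of NADPH, so deficient mitochondria will still remove peroxide.

Now consider the regression. If all six transgenic mice receive the same code, the transgene term fits their mean, and the NNT coefficient comes entirely from eight NJ mice against four J mice. Any working NNT among the six would appear as a transgene effect or as extra scatter, so the model would give no clear warning. If their genotypes vary, she would also lose her only comparison within a single line, which matters because J and NJ differ at other genes too.

She should fill in the column from a PCR for the intact and deleted Nnt alleles, using spare tissue from the eighteen dissections and recording any heterozygotes separately. I expect eight intact and ten deficient animals, with near certainty for the two inbred groups and somewhat less for the transgenic six.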